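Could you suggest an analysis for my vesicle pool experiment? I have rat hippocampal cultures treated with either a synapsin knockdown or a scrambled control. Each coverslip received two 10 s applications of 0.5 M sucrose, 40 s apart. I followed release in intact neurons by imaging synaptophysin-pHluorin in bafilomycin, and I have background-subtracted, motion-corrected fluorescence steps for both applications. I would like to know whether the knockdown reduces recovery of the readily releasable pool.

A hasty ratio would understate recovery if these were large whole-cell currents, because sucrose can raise the pipette's access resistance and shrink the second response. You measured fluorescence from intact neurons, however, so there is no access resistance to change.

Go ahead with the usual analysis. Measure each step from the plateau just before it, divide the second by the first, and compare knockdown with control across independent cultures. Report this as recovery at 40 s. Calling it the fraction refilled also requires that each application empties the pool.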